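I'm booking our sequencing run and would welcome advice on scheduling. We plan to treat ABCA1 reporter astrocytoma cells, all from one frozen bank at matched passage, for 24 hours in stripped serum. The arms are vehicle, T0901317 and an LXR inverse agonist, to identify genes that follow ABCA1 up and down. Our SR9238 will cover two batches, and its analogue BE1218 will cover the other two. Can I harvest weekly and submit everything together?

Drift in the cultures is the usual objection to weekly harvests, but a single bank and matched passage largely answer it.

Your schedule does, however, swap one molecule for another midway, on the strength of a common classification. Analogues that bind the same receptor needn't give it the same instructions. They probably favour different sets of coregulators, and a promoter that one turns down, another may turn up.

With SR9238 early and BE1218 late, your "down" arm may reverse halfway through. Since compound and week change together, you could easily blame a batch effect, and lose the very genes you want in the averaging.

BE1218 is no substitute for SR9238 at this promoter. Despite the shared scaffold and inverse agonist label, it partially induces the astrocytoma ABCA1 reporter, which SR9238 and GSK2033 both suppress. This is provisional, since earlier reports on BE1218 disagree, so put a pilot week ahead of the booking.

Run dose curves up to 1 µM with vehicle and T0901317, and score each as 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Check endogenous ABCA1 by qPCR, and viability too. SRC1 recruitment to LXRβ would support an activating assignment. Choose a ligand that scores negative at your working dose, buy enough for all four batches, and then harvest weekly as planned.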